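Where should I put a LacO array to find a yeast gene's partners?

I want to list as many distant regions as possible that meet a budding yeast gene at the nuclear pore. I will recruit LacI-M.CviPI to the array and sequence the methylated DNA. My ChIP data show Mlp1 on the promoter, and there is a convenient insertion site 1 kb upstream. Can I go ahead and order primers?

Choose a site 7–9 kb from the nearest Mlp1 peak instead, checking both directions. Within about 3 kb of a pore attachment, expect several-fold to over tenfold fewer long-distance contacts. Anchored chromatin probably moves too little to carry the enzyme to many partners, whereas a longer tether lets it roam. Local methylation stays strong either way, so it won't warn you.

That spacing is a working choice, with no precise optimum established. If you also build the 1 kb strain and find few partners, compare it with the offset strain before believing the count.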